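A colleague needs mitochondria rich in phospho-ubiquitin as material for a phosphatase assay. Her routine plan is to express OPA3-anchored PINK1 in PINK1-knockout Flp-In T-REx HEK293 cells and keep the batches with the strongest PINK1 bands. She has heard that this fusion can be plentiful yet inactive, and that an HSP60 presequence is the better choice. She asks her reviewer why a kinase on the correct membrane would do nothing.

The cause is unsettled. Activation requires engaging the TOM import complex, which the anchor may bypass; alternatively, it distorts PINK1's N-terminal helix or misorients the kinase. In these cells the fusion builds up without yielding detectable phospho-ubiquitin, even when depolarized. Because labs' results differ, she should compare one dish with wild type, with and without CCCP, expecting signal only from treated wild type. For production, she should join HSP60 residues 1–27 to intact PINK1 111–581, give 10 µM CCCP for 3 hours and select batches by their phospho-Ser65 ubiquitin.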